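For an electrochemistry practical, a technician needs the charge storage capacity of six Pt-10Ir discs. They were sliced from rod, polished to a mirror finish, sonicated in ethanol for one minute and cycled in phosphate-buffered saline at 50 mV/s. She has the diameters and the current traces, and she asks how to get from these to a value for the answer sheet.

Current is charge per unit time, so each interval dt passes a charge of magnitude |I|dt. Summing over one cycle and dividing by geometric area gives the capacity, ∫|I|dt/A, with A = πd²/4.

This describes whatever surface survived cleaning. On laser-textured Pt-10Ir, sonication can snap off fine structures that store charge, which lowers the integral and makes CO₂ snow the better cleaner. These discs are mirror-polished and have no such structures to lose. Sonication was appropriate, so integrate a settled cycle for each disc and report the mean and spread.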